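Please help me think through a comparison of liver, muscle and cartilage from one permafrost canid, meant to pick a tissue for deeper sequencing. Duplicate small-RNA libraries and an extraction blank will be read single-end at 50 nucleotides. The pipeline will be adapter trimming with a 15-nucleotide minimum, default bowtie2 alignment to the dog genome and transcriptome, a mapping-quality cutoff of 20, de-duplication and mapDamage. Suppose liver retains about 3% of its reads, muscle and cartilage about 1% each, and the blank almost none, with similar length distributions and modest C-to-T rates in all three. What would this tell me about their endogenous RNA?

I start from the fact that bowtie2's defaults suit longer, largely undamaged reads, so short fragments with C-to-T changes will sometimes be lost. To create a threefold gap, though, that loss would have to be far greater in muscle and cartilage. Similar lengths and modest damage in all three make that unlikely, even allowing for damage being underestimated among the survivors.

I also wonder what the percentages count. The quality filter drops multicopy ribosomal and transfer RNA reads, de-duplication collapses genuine repeated fragments, and very short microbial reads can map by chance, which a blank would not reveal. These effects can shift the absolute figures considerably, but a shared chance-mapping floor would understate liver's lead. I would confirm the ranking at equal read depth with a 25-nucleotide minimum.

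My reading is that liver gives about three times the usable canid reads per read sequenced, making it the best choice for deeper sequencing, provided its library is not nearing saturation. Muscle and cartilage are poorer and indistinguishable from each other. These figures describe relative library yield, not RNA per gram, and since DNA also shows C-to-T damage, I would use exon enrichment, strandedness and splice junctions to confirm that the reads come from RNA.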